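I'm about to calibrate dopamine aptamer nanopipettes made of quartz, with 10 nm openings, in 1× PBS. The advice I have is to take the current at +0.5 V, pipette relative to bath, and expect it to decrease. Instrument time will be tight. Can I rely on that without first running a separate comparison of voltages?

Yes. For exactly this system, the response is established: dopamine reduces the small current at positive bias, by roughly a tenth at saturation. That sign belongs to this sensor, as serotonin has the same charge yet increases its own sensor's current.

You still need blanks and standards, so collect them as full −0.5 to +0.5 V sweeps, which confirm each tip's direction without a separate experiment. Cover femtomolar levels through about 1 nM. Keep tips that seem unresponsive at negative bias, and build your curve from I/I_blank − 1 at +0.5 V.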